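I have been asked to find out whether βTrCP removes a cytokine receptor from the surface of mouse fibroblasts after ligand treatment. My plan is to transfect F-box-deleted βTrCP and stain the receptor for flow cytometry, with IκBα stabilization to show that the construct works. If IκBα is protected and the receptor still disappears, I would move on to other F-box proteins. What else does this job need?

I should add two separate arms: MLN4924 at 1 μM for 24 hours, and dominant-negative Cullin1 at 100 ng per 35 mm dish. Each needs wells with and without ligand, vehicle or empty vector, and the IκBα control.

Protected IκBα would not make a negative result trustworthy. With HIV-1 Vpu, this construct can rescue one βTrCP-dependent target and miss another, possibly through side effects on the assay. I cannot say how readily that happens with a mouse receptor, but it would send me through the other F-box proteins with the right one already discarded.

If either arm rescues, I will knock out βTrCP1 and βTrCP2 together and sequence every allele, as neither treatment identifies the F-box protein. Then I will restore each paralog separately, since one need not substitute for the other. Receptor loss that largely disappears in the knockout and returns with add-back means βTrCP is required.

If both arms protect IκBα and neither protects the receptor, SCF ligases move down my list. I will order these two reagents before any other F-box constructs.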